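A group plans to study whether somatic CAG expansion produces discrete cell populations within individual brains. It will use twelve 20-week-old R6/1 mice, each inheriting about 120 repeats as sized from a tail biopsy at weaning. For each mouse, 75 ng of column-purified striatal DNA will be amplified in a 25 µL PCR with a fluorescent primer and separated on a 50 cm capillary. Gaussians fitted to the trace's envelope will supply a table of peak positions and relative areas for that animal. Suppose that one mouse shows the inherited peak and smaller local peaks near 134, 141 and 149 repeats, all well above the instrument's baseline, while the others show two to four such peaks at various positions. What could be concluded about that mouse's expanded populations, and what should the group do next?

The tempting reading is that this striatum contains three groups of cells with distinct repeat lengths. Before accepting it, consider whether a smooth spread of lengths could leave the same trace.

Detector noise cannot explain peaks well above baseline. PCR stutter mainly produces a ladder of shorter products, so it would not readily turn a 120-repeat allele into separate humps at 134, 141 and 149. Along with preferential amplification of short alleles, it is more likely to blur or understate real expansions. Gaussian fitting can divide a smooth tail into components, but local maxima visible in the raw envelope are not its doing.

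Chance sampling of templates needs more thought. At about 6 pg per diploid genome, 75,000 pg divided by 6 gives 12,500 cells, each with one transgene repeat. A length class comprising 1% of them supplies 125 molecules, with sampling variation of √125/125, or about 9%. That is unlikely to create prominent humps.

However, this counts molecules added, and long, GC-rich repeats may be copied inefficiently in the first cycles. If only a small fraction contribute, a few lucky templates could each yield a strong, stutter-broadened peak. Nothing stated measures that fraction. The other mice cannot settle it, because peaks at varying positions are expected both from individual biology and from chance amplification. With one reaction per animal, the two are confounded.

They do make different predictions: real modes will recur when the same DNA is amplified again, whereas chance peaks will move or vanish.

For now, you can conclude that this mouse shows somatic expansion, with three candidate length modes. Even if confirmed, these would not establish clones or cell types, and their areas would not directly give cell fractions.

Next, run three or four independent PCRs from each striatal extract, starting with this mouse, and tabulate only peaks that recur in the raw envelopes. Reinjecting one product would not test this. I am confident that the expanded tail will reproduce and, given the generous input, moderately confident that its strongest peaks will, but much less sure of all three.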